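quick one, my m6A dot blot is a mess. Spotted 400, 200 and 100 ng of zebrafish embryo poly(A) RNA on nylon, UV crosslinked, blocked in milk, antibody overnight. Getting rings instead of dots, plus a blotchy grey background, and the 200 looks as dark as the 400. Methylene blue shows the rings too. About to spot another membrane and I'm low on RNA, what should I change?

Change the spotting first. Rings in the methylene blue mean the RNA went down unevenly, usually from too much volume or touching the membrane with the tip. Heat the RNA in water at 95 °C for 3 minutes, chill it on ice, and apply 1 µL per spot in one go to dry, positively charged nylon, touching only the droplet to the surface. Air dry before crosslinking. If your RNA is too dilute for that, concentrate it or borrow a vacuum manifold.

The matching 200 and 400 ng spots probably reflect saturation, so drop to 100, 50 and 25 ng, which also saves RNA. Take several short exposures and use one where the signal halves with each dilution.

Blotchy grey usually comes from too much secondary, poor washing or the membrane drying out. Block for an hour in fresh, fully dissolved 5% milk in PBST, spin the antibodies, and use the secondary at about 1:10,000. Wash four times for 10 minutes in plenty of buffer after each antibody, keep the membrane wet, and drain excess ECL.

Before using your samples, practise with any spare total RNA and stain with methylene blue until you get solid dots. Take a blank scrap through the antibodies too. If it is still grey, dilute the secondary further or try another blocker.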